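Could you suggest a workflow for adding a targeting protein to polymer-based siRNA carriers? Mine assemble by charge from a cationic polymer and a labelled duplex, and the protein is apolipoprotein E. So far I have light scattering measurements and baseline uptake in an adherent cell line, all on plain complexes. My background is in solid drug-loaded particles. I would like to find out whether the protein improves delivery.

The most important choice is to omit the polysorbate 80 underlayer familiar from solid particles. On electrostatic complexes it can suppress internalization almost entirely, even as it recruits extra ApoE and leaves light scattering results looking healthy.

Work out picograms of polymer by multiplying pmol siRNA, nucleotides per duplex, N/P ratio and mass per protonatable unit. For PEI, use 43 g/mol and begin around N/P 7. Allow half an hour for assembly in 10 mM HEPES at pH 7.2. Then introduce the protein on its own for one hour at room temperature. Treat 12.5 µg/mL as an unoptimized starting concentration.

Expose cells for 24 hours in serum-free medium to coated complexes, matched volumes of plain complexes, or naked duplex. Read them by cytometry after trypan blue quenching, and measure silencing too. PEI tends to gain marginally, while a hydrophobic carrier may gain half again or more in uptake.

Few polymers have been examined, so verify this with yours. Any surfactant you consider should first pass an uptake test without ApoE.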